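A hurried reader, seeing that a "transfer-deficient" ATG2A cannot rescue cells, concludes that lipid transfer is essential. But this protein also fastens membranes together, and such mutants may be poor fasteners too. Either defect could explain the failure.

Likewise, a domain exchange intended to block cutting of the fly receptor Robo3 leaves cutting inexplicably intact in cultured cells, while detaching a partner that promotes surface display. In both, collateral damage can pass for evidence about the targeted function.

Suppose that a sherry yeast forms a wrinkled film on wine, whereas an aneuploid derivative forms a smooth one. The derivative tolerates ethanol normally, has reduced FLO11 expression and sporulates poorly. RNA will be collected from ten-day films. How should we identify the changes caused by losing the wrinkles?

The job requires removing structure by another route, and whatever else that route disables will be counted as structural. Wrinkling here matches transfer or cutting, and the collateral damage may be regulatory. In colonies, deleting the adhesin gene FLO11 shifts many genes, probably by feedback, and imitates aneuploids that repress it, although smoothness alone can change very little. Films may suffer the same overestimate, but this needs testing.

Seek a mutant that forms a smooth film while largely preserving FLO11 expression. Try cis3Δ first, then other structural genes. Sequence two independent isolates beside the parent and aneuploid, and take the quietest equally smooth mutant as the best estimate. Use flo11Δ, which may form no film, only to probe Flo11 loss, without crediting its overlap to missing wrinkles.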